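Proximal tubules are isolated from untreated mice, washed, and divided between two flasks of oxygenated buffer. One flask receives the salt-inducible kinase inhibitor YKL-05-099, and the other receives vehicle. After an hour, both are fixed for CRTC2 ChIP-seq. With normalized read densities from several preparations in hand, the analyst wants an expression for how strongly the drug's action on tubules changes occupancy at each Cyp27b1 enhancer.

Let V be the vehicle read density at an enhancer. Treatment adds a local contribution, D. It may also add H, the further change caused by altered circulating hormones, including any interaction with the local effect. The treated density is then T = V + D + H, giving

T/V = 1 + D/V + H/V.

One ratio cannot separate two unknown contributions. This matters in a dosed animal, where YKL-05-099 can raise parathyroid hormone (PTH), itself a recruiter of CRTC2. Published findings on that rise vary, so animal work needs its own serial hormone measurements and a chemically unrelated inhibitor that leaves PTH steady.

Here, the tubules first met the drug after isolation and washing. Neither flask contains parathyroid glands or connects to a circulation. Therefore H = 0, and

T/V = 1 + D/V.

The usual fold change is exactly the quantity wanted. Calculate it for each enhancer within each preparation, then summarize across preparations. Examine the raw counts, since a very small V inflates the ratio. The result can be reported as the compound's effect on the tubules, with no hormonal correction.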